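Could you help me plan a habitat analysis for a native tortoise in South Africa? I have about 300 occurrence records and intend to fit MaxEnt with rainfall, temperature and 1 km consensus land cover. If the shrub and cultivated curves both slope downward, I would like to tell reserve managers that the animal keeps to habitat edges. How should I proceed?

Consensus scores drop when source maps disagree, as well as when cover is sparse, so those slopes cannot establish edge use. In Southeast Asian invasive herb and shrub models, suitability mostly declines across contrasting classes, judging by visual inspection alone. Tortoises are untested, so assume nothing either way and run a cheap screen. Mask open water, take the largest class score in every pixel, and compare that map by eye with your prediction. If suitable ground clusters where the largest score is low, tell managers it has uncertain or mixed cover, and leave out the edge claim.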